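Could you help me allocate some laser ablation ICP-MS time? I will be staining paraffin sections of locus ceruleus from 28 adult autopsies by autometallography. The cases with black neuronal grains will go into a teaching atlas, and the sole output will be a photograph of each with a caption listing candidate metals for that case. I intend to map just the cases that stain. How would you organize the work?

Go ahead and map just those. Selecting by the stain causes trouble when the aim is to learn who carries silver, mercury or bismuth, since around half or more of unstained cases in this tissue map at least one. Your captions concern only cases with grains, so a map of an unstained case could not change any of them.

1. Stain all 28 and choose the atlas cases.
2. Mark the locus ceruleus on each chosen slide, noting which side you photograph.
3. Ablate that side on an adjacent, unstained section, with your usual blank and positive control.
4. List the metals detected as candidates. If none of the three appears, write that none was detected by mapping and keep the photograph, since stained cases can give empty maps.

Keep the word "candidate" even where silver appears alone. Saying that the grains formed on silver would take a silver-removal control, but your captions make no such claim. Book enough instrument time for the stained cases and leave the rest in the archive.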